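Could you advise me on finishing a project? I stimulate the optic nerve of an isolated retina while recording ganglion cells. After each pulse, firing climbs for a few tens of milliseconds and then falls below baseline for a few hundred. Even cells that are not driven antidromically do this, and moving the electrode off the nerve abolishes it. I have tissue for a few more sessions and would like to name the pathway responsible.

Record the same cells before and during 100 µM meclofenamic acid, and judge the rise and the fall independently. Choose cells above 1 Hz so that a fall is visible. Expect this gap-junction blocker to remove the fall, which confirms that it acted, while sparing the rise.

Your existing observations cannot establish a network pathway, because stimulating the nerve might change excitability even in cells without antidromic spikes. If the rise persists, report that coupling alone probably cannot explain it. Offer intrinsic excitability only as a possibility, since the evidence is indirect and blockade may be partial.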